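The input that makes a product can, in excess, start to spoil it. Consider attaching a nanobody, a small antibody fragment, to a lipid vesicle. A reducing agent frees one sulfur atom for coupling. Harsh reduction probably opens an internal disulfide too, so the protein acquires several anchors, and you get less of the singly anchored form you wanted.

Or consider measuring peptides by smashing them in a mass spectrometer. You need collision energy to get fragments at all, yet some short peptides give their strongest signal near the instrument's minimum, probably because further energy breaks up the fragments themselves. The chemistry differs, but in each case the customary push is already too strong.

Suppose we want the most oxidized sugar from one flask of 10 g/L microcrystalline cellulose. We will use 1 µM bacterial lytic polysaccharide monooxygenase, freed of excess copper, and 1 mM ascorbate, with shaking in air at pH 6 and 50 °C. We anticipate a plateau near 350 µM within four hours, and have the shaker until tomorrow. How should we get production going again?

Any restart involves deciding how hard to push, and replacing everything is the hardest push available. That is where side reactions may overtake the useful one. Ascorbate is necessary here, as reduction and collisions were, but a surplus probably generates excess hydrogen peroxide. The casualty would be the catalyst, whereas before it was the product, and so easing off won't suffice: dead enzyme has to be replaced. Replace it along with more ascorbate, however, and you may waste much of it.

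What you have to know about this system is that four hot, aerated hours can leave enough reductant and cellulose for enzyme alone to restart it. Begin, therefore, with 1 µM fresh copper-loaded enzyme. On the first run, confirm the plateau at two time points, and set aside portions for 1 mM ascorbate, enzyme plus ascorbate, and no addition. Compare oxidized product about 20 hours later. Unless the combination outperforms enzyme alone, leave the ascorbate out, and test again before another round, because it will eventually run out.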